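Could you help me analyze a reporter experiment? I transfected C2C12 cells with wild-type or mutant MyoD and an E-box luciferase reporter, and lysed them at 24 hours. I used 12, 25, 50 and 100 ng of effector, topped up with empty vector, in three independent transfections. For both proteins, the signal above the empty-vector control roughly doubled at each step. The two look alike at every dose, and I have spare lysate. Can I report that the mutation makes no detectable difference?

Your 24-hour experiment is suitable for this comparison. Similar readings become misleading when overexpression drives two active proteins to the response ceiling, allowing the weaker one to catch up. In that case, extra plasmid adds little signal, and you need an earlier harvest or a lower dose. Your signals keep doubling with the dose, so the assay has room to reveal a stronger activator. Go ahead with the ordinary analysis.

1. Subtract the instrument blank and average the technical replicates within each transfection. If you included a transfection control, apply the same normalization to every well before averaging.
2. Divide each protein's signal by the 24-hour empty-vector signal from the same transfection. This gives fold induction. Give little weight to any dose that barely clears the control.
3. Divide mutant induction by wild-type induction separately at each dose. Keep the doses apart, because averaging them would conceal any trend.
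4. For each dose, take the logarithms of the three independent ratios, calculate their mean and its 95% confidence interval, and convert back. The interval tells you how large a difference remains compatible with your data.
5. Immunoblot the spare lysates from the doses you will report, with a loading control. Equal output from unequal amounts of protein would not mean equal activity.
6. Plot both dose curves, and label each ratio with its dose and harvest time.

If abundance matches and the ratios lie near one, report that you detected no difference in activation of this reporter in C2C12 cells at 24 hours, and give the intervals. Wide intervals call for more independent transfections under the same conditions. The conclusion may not extend to other promoters or cell lines, but nothing here calls for a new harvest time.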